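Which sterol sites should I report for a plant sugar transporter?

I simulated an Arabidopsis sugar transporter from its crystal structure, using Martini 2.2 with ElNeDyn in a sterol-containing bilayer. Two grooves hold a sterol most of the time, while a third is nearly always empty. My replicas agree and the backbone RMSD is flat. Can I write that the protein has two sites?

Best answer: A count of two could omit a site that the model has accidentally blocked. ElNeDyn's springs join backbone beads, so a side chain that belongs against the core can turn into the bilayer without disturbing your RMSD. Every replica can make the same mistake.

Map the crystal structure to beads. For each bulky residue around all three grooves, measure the distance from its outermost bead to a core backbone bead, then follow that distance through your trajectories. The occupied grooves matter too, because a flip can create contacts.

If a residue stays out in the lipid although experimental structures and atomistic simulations keep it inward, restrain that distance harmonically at its crystal value. Start with k ≈ RT/σ², where σ is its atomistic standard deviation. Restart from the inward orientation and leave the restraint on through equilibration and all of production. Confirm the orientation, then report occupancies from both setups.

This artifact is documented for just one position in monoamine transporters, so your protein may be unaffected. If the grooves are intact, two sites may be right.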